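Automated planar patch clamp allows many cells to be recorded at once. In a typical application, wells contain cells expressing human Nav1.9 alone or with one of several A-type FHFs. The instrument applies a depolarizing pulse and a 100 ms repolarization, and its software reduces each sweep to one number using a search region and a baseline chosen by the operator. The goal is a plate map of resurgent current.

Confine the peak search to the first milliseconds of repolarization, after tails in channel-only wells have largely settled and before current climbs again. Resurgence peaks near 2 ms, although this timing needs confirming on your instrument. The later, lasting climb, probably window current, also occurs without FHF, so a wide search creates false positives. Subtract leak, but never place the baseline at the end of the step, where that climb would cancel real signal. Express the early peak as a percentage of peak transient current near −30 mV, and map late current separately.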